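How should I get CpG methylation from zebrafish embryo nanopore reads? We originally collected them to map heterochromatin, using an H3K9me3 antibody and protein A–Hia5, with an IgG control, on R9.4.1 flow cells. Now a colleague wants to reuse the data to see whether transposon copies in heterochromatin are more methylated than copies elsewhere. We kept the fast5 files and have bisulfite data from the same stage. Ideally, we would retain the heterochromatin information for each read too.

The detail that matters is Hia5, because it means your heterochromatic copies carry added 6mA among their CpGs. On R9.4.1, that makes Megalodon's all-context model, the apparent one-stop solution, much worse at calling CpGs. The damage would fall mainly on one side of your colleague's comparison.

Use Nanopolish or nanoHiMe for the CpGs, as their hidden Markov models are barely affected. After Guppy high-accuracy basecalling and mapping with minimap2, the Nanopolish commands are `nanopolish index` and `nanopolish call-methylation`. Discard log-likelihood ratios whose absolute value is below 1.5. The remaining positive scores are methylated, and the negative ones are unmethylated.

Recover the heterochromatin signal through a separate nanoHiMe 6mA run with windows of about 50 bp. Tune its cutoff against IgG, trying 32 first, and attach those calls by read ID and position.

The supporting evidence is limited and does not come from fish, so put your bisulfite data to use. Examine correlation and average signed error for labelled and unlabelled regions separately, since overall agreement can mask a local problem.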